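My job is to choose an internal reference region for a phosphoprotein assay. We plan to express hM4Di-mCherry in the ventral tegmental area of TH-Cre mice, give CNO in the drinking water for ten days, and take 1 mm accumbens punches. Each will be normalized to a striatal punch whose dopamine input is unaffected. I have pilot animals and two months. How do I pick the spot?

Choosing an unaffected spot means trusting an absence, and the handiest evidence would be the absence of a tag that rides on another protein. A cell needn't distribute that protein to all its branches, yet a treatment acting at the cell's center can alter what every branch does.

If I simply punched where the red fibers run out, I'd probably land in dorsal striatum. Axons from the transduced neurons could be there unseen, releasing less dopamine whenever the mouse drinks. Should my reference shift in the same direction as the accumbens, normalizing would shrink or erase a real effect.

So I can't read hM4Di-mCherry staining as the limit of these neurons' projections. It can cover less striatum than plain mCherry despite similar midbrain expression and antibody enhancement, probably through a difference in trafficking. A blank patch tells me only that little receptor is detectable.

I'll give some pilot mice unfused mCherry, matching the receptor vector's serotype, promoter, titer, volume, coordinates and expression time. Once I've confirmed similar labeled cell bodies, including any in the substantia nigra, I'll process both sets of sections identically and look for a candidate outside the wider map. Then I'll measure dopamine release there in receptor-expressing mice, with and without CNO. If no candidate holds steady, I'll drop the internal reference and compare accumbens punches with those from CNO-treated mCherry-only mice.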